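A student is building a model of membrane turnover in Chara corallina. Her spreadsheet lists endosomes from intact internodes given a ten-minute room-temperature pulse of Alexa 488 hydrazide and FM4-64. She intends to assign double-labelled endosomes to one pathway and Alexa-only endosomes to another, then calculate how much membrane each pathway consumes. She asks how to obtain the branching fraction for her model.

Remeasure the overlap after loading both dyes together on ice, before fitting any branch.

**Question 1. Why could the existing counts mislead the model?**

The wall may let one dye reach the membrane before the other. Early vesicles then carry a single label, and the model could allocate a large share of membrane traffic to a pathway that does not exist.

**Question 2. How should she obtain better counts?**

She should chill cells for ten minutes and incubate them in 2 mM Alexa plus 10 µM FM4-64 for 45 minutes on ice, letting both penetrate while uptake is paused. After a ten-minute ice-cold wash and about 40 minutes at room temperature, she calculates for each cell: unmatched fraction = 1 − (double-labelled puncta ÷ all Alexa-positive puncta). Warm-loaded controls get the same chase.

**Question 3. When is a second branch justified?**

It is worth considering if a clear unmatched fraction remains once longer cold loading brings no further change and detection has been checked. If the fraction collapses, these data do not require a branch. Wall retention is still unproven, so she cannot exclude minor sorting.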